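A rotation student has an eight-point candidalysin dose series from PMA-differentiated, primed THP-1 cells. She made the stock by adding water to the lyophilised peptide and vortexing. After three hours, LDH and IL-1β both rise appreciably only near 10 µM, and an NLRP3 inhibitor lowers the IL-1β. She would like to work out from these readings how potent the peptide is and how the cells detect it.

Taking these readings at face value could understate potency about tenfold and credit the peptide with a pathway triggered by undissolved material.

Consider what reaches a well. The nominal concentration C divides into a dissolved part, fC, and a particulate part, (1 − f)C. For candidalysin in water, f can be small. Reaching an effective dissolved dose D then requires C = D/f, which shifts the curve to the right. Raising C also supplies more particles, which macrophages engulf and which can activate NLRP3. An inhibitor can thus remove IL-1β without revealing how dissolved peptide acts.

It follows that the decisive step is to raise f. Existing particles resist heat, dilution and added DMSO, so start with dry powder and neat DMSO. A 1 mM stock needs 1,000,000 × net mg ÷ molecular weight in µL, here 302 µL per mg.

Solvent must stay constant across doses. Make 100× solutions in DMSO, dilute 1:50 in serum-free medium, and add 50 µL to 50 µL in each well. Match controls at 1% DMSO and check tolerance. Because the curve should move left, survey 0.1–10 µM for three hours, measuring IL-1β and LDH. Choose the rising portion, likely at or below 1 µM, as excess killing may reduce IL-1β.

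Particles are visible and they sediment, which gives two tests. Look at working dilutions at 200× against vehicle and a soluble peptide. Then centrifuge 100 µL of stock at 100 × g for five minutes, withdraw the top 80 µL, and refill the rest to 100 µL with its solvent. Compare equal volumes with unspun stock. Particle-bound activity moves to the bottom fraction.

Lastly, a particle-driven pathway should disappear with the particles. Test both preparations after one hour of 2 µM MCC950, include nigericin, and immunoblot for 17-kDa IL-1β. Phagocytosis and cathepsin B inhibitors cannot settle this, since they can suppress both responses.

The evidence is narrow and not every laboratory agrees, so verify these predictions yourself. They do not exclude NLRP3 activation during infection.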